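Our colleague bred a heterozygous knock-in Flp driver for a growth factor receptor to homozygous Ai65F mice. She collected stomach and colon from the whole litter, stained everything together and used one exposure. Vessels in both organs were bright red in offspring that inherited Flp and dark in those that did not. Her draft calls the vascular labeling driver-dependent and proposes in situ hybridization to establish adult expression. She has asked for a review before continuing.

The usual approach is to credit red cells to the driver. Its flaw is that Ai65F can make tdTomato in gut, bladder and tracheal vessels without Flp, so images from mice carrying both alleles cannot settle the matter alone. Here, however, the littermates without Flp had dark vessels. Her reading is right, and she should continue.

1. The necessary controls are already in hand. Every offspring inherited one reporter copy, and both organs were examined with identical staining and exposure. The evidence for vascular background is limited and does not override her matched animals.

2. The comparison concerns the correct cell type. Vessels differ between genotypes in both stomach and colon, which supports her wording for each organ.

3. There is no shared vascular labeling to exclude. She can keep the vessels on her map and write, "Vascular tdTomato was present only in littermates carrying Flp."

4. Because the label requires Flp, current and earlier expression are both legitimate explanations. Recombination is permanent, so her planned assay of adult transcript is the right next step. Red vessels lacking that transcript would make developmental expression worth investigating.

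5. She should score the hybridization in red and dark vascular cells, separately for each organ. The count positive for both label and transcript, divided by all red cells, is the predictive value. The same count divided by all transcript-positive cells is the sensitivity. A cross can perform very differently between tissues, so she needs that figure before interpreting any unlabeled cells.

6. Troubleshooting is needed only if coverage proves sparse. She would then try a second reporter and confirm any functional results from cultures in intact tissue. Similarly sparse labeling would implicate the driver, for which homozygosity is a possible but untested remedy.

The draft's claim can stand as written, and the hybridization can go ahead.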